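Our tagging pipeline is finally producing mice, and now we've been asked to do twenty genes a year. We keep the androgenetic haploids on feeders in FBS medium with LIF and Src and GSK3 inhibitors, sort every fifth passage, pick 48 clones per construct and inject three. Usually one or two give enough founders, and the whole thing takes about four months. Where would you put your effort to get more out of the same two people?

I'd put the effort into running genes in overlapping batches and injecting fewer, better checked clones. Twenty genes at four months each means about seven in progress at once, so scheduling matters more than speed. Start three or four every two months, with one person leading cell work and the other embryos, and each able to cover.

Unless both the H19 DMR and IG-DMR are deleted, I'd also move from FBS medium to serum-free N2B27, keeping the feeders, LIF and both inhibitors. Paternal methylation gradually erodes in your medium, probably because of the serum, which may explain some poor clones. Switching won't restore it and may help an older line less, so start from an early, well methylated vial and compare methylation and births before moving everything. If you need to rederive, use serum only for the outgrowth and first one or two passages.

Then make a large bank of freshly sorted, early passage cells that have passed copy number and mycoplasma checks and produced pups. Check paternal methylation too, unless both DMRs are deleted. Starting every batch from that bank stops culture damage accumulating.

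Your biggest avoidable cost is probably the one or two injected clones per gene that disappoint. Before injection, check both junctions, the insert sequence, extra donor copies and haploid fraction, and use shallow sequencing on the finalists to catch aneuploidy. If the DMRs are intact, choose finalists highly methylated at both by bisulfite sequencing, since sibling clones differ. Freeze three, inject the best, and use the others only if needed. At a 10 to 15% birth rate, 100 transferred embryos should give plenty of founders. If screening doesn't predict success over your first few genes, or waiting for births delays you too much, inject two from the outset.

Next, trim the routine work. Use standard tags and one donor backbone, buy the inserts, and sort for haploidy and the transfection marker together. If your records show at least a quarter of clones are correct and haploid, pick 24 rather than 48. For short tags that don't need checking in cells, zygote electroporation with Cas9 protein and an oligo donor can be quicker, though founders may be mosaic.

Finally, plan cage space and outsource genotyping, because breeding is likely to become the next bottleneck. If your line carries the DMR deletions, breed them out and allow for losses, since the founders are female and maternal inheritance of the IG-DMR deletion is lethal. Then freeze sperm and close each colony.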